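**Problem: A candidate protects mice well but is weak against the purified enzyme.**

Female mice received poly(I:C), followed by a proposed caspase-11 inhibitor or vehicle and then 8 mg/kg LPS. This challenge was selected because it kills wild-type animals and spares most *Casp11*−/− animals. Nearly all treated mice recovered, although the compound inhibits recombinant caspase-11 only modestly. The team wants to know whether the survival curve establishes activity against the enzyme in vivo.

**Possible cause:** The compound may be blocking TLR4. Even after priming, a moderate challenge can need that receptor to kill. Survival of caspase-11 knockouts does not rule out this second requirement.

**Remedy:**

1. Reset the challenge using primed *Tlr4*−/− mice, alongside wild-type and *Casp11*−/− controls. Find the smallest dose at which animals lacking TLR4 consistently reach humane endpoints. Search near 25 mg/kg, a provisional value that needs checking with your own mice and LPS.
2. Dilute LPS in PBS. The insulin in Opti-MEM promotes a hypoglycemic shock that requires TLR4.
3. Verify that *Casp11*−/− mice keep an edge, and hold the dose even if roughly three quarters succumb. If no dose satisfies both criteria, survival cannot identify this target.
4. Repeat the treatment comparison in wild-type and *Tlr4*−/− mice, allowing roughly 25–30 per arm until pilot times refine the number. Continue past 48 hours, because TLR4 loss delays death.

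**Interpretation:** Rescue in *Tlr4*−/− mice excludes TLR4 blockade as the whole explanation. Given the weak enzyme activity, also examine downstream targets such as gasdermin D.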